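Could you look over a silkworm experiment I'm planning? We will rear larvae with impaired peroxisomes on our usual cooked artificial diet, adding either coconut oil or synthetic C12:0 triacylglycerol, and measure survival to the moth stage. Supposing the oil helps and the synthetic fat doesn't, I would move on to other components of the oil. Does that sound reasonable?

Check your diet's preservative first. In Pex19 null fruit flies on apple juice agar, nipagin hides this fat's benefit while coconut oil still works. That may not carry over to silkworms, but it justifies a check.

In one batch, rear supplemented and unsupplemented larvae with and without the preservative, including the oil and healthy larvae on matching diets. Rescue only without preservative indicates masking. Continued failure, or equal improvement across groups, sends you to purity, dose and uptake. Keep the fat as a candidate until that comparison is done.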